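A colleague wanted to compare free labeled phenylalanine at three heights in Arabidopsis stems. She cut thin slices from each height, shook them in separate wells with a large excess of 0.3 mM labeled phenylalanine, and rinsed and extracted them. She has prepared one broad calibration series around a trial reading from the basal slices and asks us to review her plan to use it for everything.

Use the one calibration series for all three heights. Upper tissue needs much lower standards when phenylalanine travels up from a cut end, because the lignifying base apparently consumes it on the way and leaves roughly 20–30 times less free label above. Her slices were separated before feeding, and each met the solution directly, so no basal tissue stood between the label and the upper samples. She can run the extracts together, confirm as usual that the readings fall within the standards, and divide each amount by fresh weight.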